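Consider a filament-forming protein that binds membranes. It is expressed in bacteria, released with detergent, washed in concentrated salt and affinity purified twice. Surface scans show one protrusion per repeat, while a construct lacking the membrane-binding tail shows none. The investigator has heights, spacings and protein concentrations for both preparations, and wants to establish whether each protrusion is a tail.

Measure the lipid in each preparation directly. The need follows from what contributes to a protrusion:

V ≈ 1.2M + nv.

Here V is the tip-corrected volume in nm³, M is the tail mass per protrusion in kDa, and n counts bound lipids of volume v. Purification does not guarantee n = 0, because hydrophobic binding withstands salt and may outlast detergent lysis and columns. Both terms recur at the same spacing, and deleting the tail removes both. Neither observation determines n.

To constrain it, extract each construct and a buffer blank with chloroform and methanol. Identify phospholipids and residual detergent by mass spectrometry. Wash the organic phase to remove nucleotide, then measure its phosphorus against standards. The load per complex is

r = (Psample − Pblank)/(f × p × C),

where P is moles of phosphorus, f is fractional recovery of a lipid spike, p is mean phosphorus atoms per lipid (two for cardiolipin, one for phosphatidylethanolamine or phosphatidylglycerol), and C is moles of complex.

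If r is appreciable, strip with CHAPS, remove it and reimage intact protein. Sensitive negative assays with a fixed V near 1.2M favor tails.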